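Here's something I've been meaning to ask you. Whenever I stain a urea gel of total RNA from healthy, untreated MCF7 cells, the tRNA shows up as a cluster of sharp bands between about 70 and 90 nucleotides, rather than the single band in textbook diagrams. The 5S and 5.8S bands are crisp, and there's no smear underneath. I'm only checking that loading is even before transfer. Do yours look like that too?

That is just how good total RNA should look on a urea gel. Human cytoplasmic tRNAs differ in length: most are around 73 to 78 nucleotides, while the leucine and serine tRNAs have a long variable arm that takes them to about 85. A denaturing gel resolves these into the cluster you see, which textbooks simplify to one band. Crisp 5S and 5.8S bands with no smear underneath confirm that the RNA is in good shape.

If the lanes look even, go ahead and transfer. Save an unsaturated image first, since 5S makes a convenient loading reference, and image the gel again afterwards to check that the RNA has left it evenly.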